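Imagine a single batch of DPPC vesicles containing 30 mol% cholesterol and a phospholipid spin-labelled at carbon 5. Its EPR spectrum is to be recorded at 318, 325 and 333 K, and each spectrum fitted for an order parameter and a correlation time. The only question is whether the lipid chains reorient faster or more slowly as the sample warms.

A hasty report would quote the fitted times as the lipid's, although the probe is several times slower. Their direction of change is still usable, as their origin shows.

The nitroxide's resonance depends on its orientation in the field, so the spectrum reflects how its axis u forgets its starting direction: C(t) = ⟨P2(u(0)·u(t))⟩. Confinement leaves a plateau S², where S is the order. Subtracting this and normalising isolates the motion:

τ = ∫[C(t) − S²]dt/(1 − S²), integrated from zero to infinity.

The host segment has its own τ. Writing τprobe = kτhost shows that a probe ratio equals the host ratio only when k stays constant. Adding cholesterol roughly doubles k in simulated fluid DPPC, since the probe slows while the host mainly gains order. Results on that differ between labs, so anyone comparing compositions should check by simulating matched probe and host axes.

Here the composition is fixed, and only a direction is wanted. On warming, probe and host times fall together. Fit the three spectra as planned, and read a falling probe time as faster chain motion.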